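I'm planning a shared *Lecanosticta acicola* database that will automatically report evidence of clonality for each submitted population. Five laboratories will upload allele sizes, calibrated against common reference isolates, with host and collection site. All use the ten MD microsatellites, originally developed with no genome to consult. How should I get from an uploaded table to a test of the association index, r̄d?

Start with what a column represents. Your laboratories will submit one per assay, while the statistic wants one per independently inherited unit. Assays developed without positional information can share a target, and software that counts them separately finds a relationship that the method itself supplied.

In your database, markers sharing DNA would raise r̄d even in randomly mating populations. Since everyone uses the same panel, all five laboratories could appear to confirm a tendency toward clonality.

The reference assembly shows MD11 enclosed by MD1, and an overlap between MD6 and MD10, so the ten columns hold eight independent loci at best. Store them all, but build the analysis table from one member of each pair and the six others. Choose the members that the laboratories score most consistently, breaking ties by completeness and then diversity. From that table, have the program assign genotypes, plot their accumulation curve to check for a plateau, and clone-correct. It should then run `ia` with 999 permutations on the full and corrected data, displaying the corrected result first.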